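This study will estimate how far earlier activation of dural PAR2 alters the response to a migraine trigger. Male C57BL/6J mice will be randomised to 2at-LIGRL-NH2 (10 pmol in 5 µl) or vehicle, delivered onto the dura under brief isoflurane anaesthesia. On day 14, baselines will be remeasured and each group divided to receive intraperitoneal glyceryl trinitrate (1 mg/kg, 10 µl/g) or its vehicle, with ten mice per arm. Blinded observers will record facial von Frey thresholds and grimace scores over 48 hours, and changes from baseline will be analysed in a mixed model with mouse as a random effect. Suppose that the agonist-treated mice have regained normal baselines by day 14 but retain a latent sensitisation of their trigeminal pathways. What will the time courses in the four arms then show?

The original 10 pmol of peptide will have been cleared long before day 14, leaving only the altered responsiveness of the trigeminal pathway. Because baselines have recovered, subtracting them removes none of that latent effect and leaves room for thresholds to fall. Glyceryl trinitrate is then absorbed from the peritoneum, partly cleared by the liver and partly converted to nitric oxide. It disappears quickly, but the sensitisation it triggers can last for hours or longer. These steps should be the same after either pretreatment.

The main concern is that the challenge could cause facial hypersensitivity by itself. The usual dose for provoking a robust response in naive mice is 10 mg/kg, so 1 mg/kg should give a small response at most, although it need not be entirely silent. The arm given dural vehicle followed by glyceryl trinitrate measures that contribution directly. It would obscure priming only by driving thresholds near their floor or grimacing near its ceiling, which is unlikely at this dose.

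The challenge vehicle or the injection itself might also provoke primed mice. The dose requires only 0.1 mg/ml, so dilution from a typical clinical stock leaves roughly 1% or less of each cosolvent. Any effect should be minor, and the arm given agonist followed by vehicle will reveal it.

All four arms should therefore start at similar baselines. Mice given agonist and then glyceryl trinitrate should show a clear fall in facial thresholds, probably with increased grimacing, over the first few hours. Both should recover over roughly one to two days, with grimacing probably resolving first. Mice given dural vehicle and then glyceryl trinitrate should show little change or a smaller, briefer response, and both arms challenged with vehicle should stay near baseline. The pretreatment-by-challenge interaction over time will estimate the priming effect as intended.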